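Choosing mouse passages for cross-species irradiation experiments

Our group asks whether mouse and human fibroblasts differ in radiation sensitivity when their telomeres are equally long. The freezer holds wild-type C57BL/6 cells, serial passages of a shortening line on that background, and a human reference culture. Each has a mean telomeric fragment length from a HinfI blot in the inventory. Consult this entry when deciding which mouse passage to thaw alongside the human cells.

1. Do not pair cultures by inventory values. Mouse fragments carry around 10 kb of subtelomeric DNA and human fragments only a few, so shorter mouse telomeres could masquerade as a species difference in sensitivity.

2. Digest wild-type, early and late mouse samples with HinfI, quantify them fluorometrically, and load equal amounts on one pulsed-field gel. Signal tracks repeat length only when loading is equal.

3. Rerun short samples on a constant-field 0.7% gel, because pulsed-field runs can miss fragments under about 5 kb.

4. Probe the denatured DNA. From background-subtracted intensities OD at lengths L, calculate I = ΣOD and M = ΣOD/Σ(OD/L).

5. Fit M = S + kI per gel, checking linearity and agreement. The intercept S is the length remaining without any repeats.

6. Choose the passage whose M − S matches the human repeat length, obtained with its own offset or by sequencing. Expect an earlier passage than the inventory suggests.

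7. Confirm the pairing by quantitative FISH with both species on one slide, because subtelomeric length does not affect that signal.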